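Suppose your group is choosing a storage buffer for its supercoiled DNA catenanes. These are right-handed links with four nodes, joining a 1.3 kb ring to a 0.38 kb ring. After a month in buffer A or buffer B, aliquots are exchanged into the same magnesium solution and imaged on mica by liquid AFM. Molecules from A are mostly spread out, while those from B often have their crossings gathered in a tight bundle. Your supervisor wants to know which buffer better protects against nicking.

A quick answer would pick B because compact DNA looks supercoiled, and you could end up storing everything in the buffer that does more damage.

Think about what the surface does. A closed ring keeps its linking deficit, but it can trade writhe for twist. On mica with magnesium, expect a small ring to lose most of its plectonemic crossings. Now add the partner ring. Right-handed linking pushes the large ring toward positive writhe. If that ring is nicked, it can curl into a positive loop inside the small one, and you see a bundle. If it is negatively supercoiled, it resists curling that way and tends to lie open. Your provisional choice should therefore be A.

How do you make that firm? First, image supercoiled and nicked unlinked plasmids in your deposition solution, and confirm that few plectonemes survive. Second, image fresh catenanes and deliberately nicked ones. You need these references because the reversal is known for just one geometry with magnesium, and its explanation has not been independently confirmed.

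Third, count the crossing regions in every molecule and the branches leaving each. Sort the shapes into open, taut, bow-tie, clustered and unclassified before discarding anything, because bundles are the hardest to trace.

Fourth, verify the link on molecules whose crossings are separated. Use 0.5–1 nm pixels and require contour lengths within about 7% of expectation. At each crossing, take a height profile along each duplex. The one wider at half maximum is on top. Reliability is one minus the smaller width over the larger. Distrust values below about 0.26, check that cutoff against hand labels, and see whether flipping the weakest call changes the topology.

Finally, choose the buffer whose shape distribution stays nearest the fresh reference, and confirm the nicking on a gel.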